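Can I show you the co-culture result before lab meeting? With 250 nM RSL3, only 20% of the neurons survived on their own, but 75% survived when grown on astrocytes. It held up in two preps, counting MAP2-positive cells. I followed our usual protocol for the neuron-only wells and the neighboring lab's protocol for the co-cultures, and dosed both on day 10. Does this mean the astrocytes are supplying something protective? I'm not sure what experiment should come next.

Possibly, but my first suspicion is the medium, because the two conditions followed different protocols. Standard B27 and serum contain vitamin E, which can block RSL3 killing. If your neurons get antioxidant-free B27 and the co-cultures get either of those, that could explain the whole difference, and it would repeat in every prep. Compare the recipes and feeding schedules before lab meeting. Look for β-mercaptoethanol too, which can protect even with antioxidant-free B27. It doesn't in every culture, so if only the co-cultures get it, test them with and without it.

Next, I'd split one prep into neurons alone and neurons on astrocytes, each under both protocols, with matched neuron numbers and volumes. On day 10, give each vehicle, 250 nM RSL3, or RSL3 plus 1 µM ferrostatin-1 to confirm that the death is ferroptotic. Use at least three wells each, count MAP2-positive cells at your usual endpoint, and normalize each condition to its own vehicle. If protection follows the protocol, swap the differing ingredients one at a time. If it follows the astrocytes under both protocols, they are contributing, and a dose curve from about 30 nM to 3 µM across three preps will show how much.

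Even then, they might simply be soaking up drug, since RSL3 binds covalently and the co-cultures contain more cells. To check, incubate RSL3 medium for a few hours on astrocytes, on a similar number of fibroblasts, or in empty wells, then transfer it to neurons. Alongside, test astrocyte-conditioned medium with fresh RSL3 added after collection. Protection there points to a secreted factor, whereas lost potency only after the drug has sat on cells suggests depletion. If neither protects, compare direct co-culture with astrocytes on inserts to see whether contact is needed.

For lab meeting, show both preps individually with the protocol differences beside them, and say that survival was higher under co-culture conditions, with the matched comparison coming next.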